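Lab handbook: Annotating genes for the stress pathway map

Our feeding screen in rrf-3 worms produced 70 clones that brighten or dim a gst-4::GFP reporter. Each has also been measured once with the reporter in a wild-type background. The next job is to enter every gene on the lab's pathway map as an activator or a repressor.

Copying directions from the screen could put a few genes on the wrong side of the map. Many hits merely fade in wild type, but a handful may reverse, sometimes strongly.

1. Remeasure both backgrounds together at the same stage, because batch or age differences can mimic reversal. Use two-sided tests so that opposite responses survive.
2. Calculate log2(knockdown/empty vector) within each strain, since baselines may differ.
3. Sort hits into retained, weakened, unresolved and reversed. To guard against noise, reserve "reversed" for confidence intervals on opposite sides of zero, and confirm independently.
4. Inspect reversed animals for arrest, small size and gut damage, which could alter fluorescence indirectly.
5. Dilute those clones with empty-vector bacteria in rrf-3. Recovering the wild-type direction suggests that partial and severe depletion act differently.
6. Otherwise, compare gut-restricted with neuronal knockdown, because enhanced RNAi reaches normally resistant tissues.
7. Leave reversed genes unsigned until a mutant or tissue-specific rescue supports a label. Both explanations are unproven, and rrf-3 physiology itself could contribute.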